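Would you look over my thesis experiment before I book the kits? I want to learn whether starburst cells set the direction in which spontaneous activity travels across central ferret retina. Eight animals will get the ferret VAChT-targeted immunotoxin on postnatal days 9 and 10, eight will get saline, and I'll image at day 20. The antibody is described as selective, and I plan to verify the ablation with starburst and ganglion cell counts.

Widen the histology. In this preparation, the immunotoxin destroys horizontal cells as extensively as starburst cells, so expect only about a tenth to remain. That happens despite selective staining and survival of most ganglion cells, and your two counts would miss it. Add calbindin, calretinin and recoverin, then count through all layers in corresponding central fields from both groups. Look for horizontal cells where the inner nuclear layer meets the outer plexiform layer. Label the group "immunotoxin-treated," and present any change in propagation direction as the treatment's effect on retinal circuitry.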